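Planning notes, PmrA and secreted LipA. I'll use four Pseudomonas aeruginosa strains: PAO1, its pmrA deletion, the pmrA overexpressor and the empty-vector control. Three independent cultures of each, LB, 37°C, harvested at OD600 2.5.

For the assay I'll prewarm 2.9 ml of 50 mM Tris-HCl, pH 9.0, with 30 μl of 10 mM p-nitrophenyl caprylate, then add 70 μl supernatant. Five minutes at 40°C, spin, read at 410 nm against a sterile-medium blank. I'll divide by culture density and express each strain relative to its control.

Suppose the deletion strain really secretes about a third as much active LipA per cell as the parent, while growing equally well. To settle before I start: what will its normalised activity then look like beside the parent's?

Your ratio will follow active LipA provided that LipA supplies most of the blank-corrected colour and the reaction stays roughly linear.

Caprylate esters aren't specific to LipA, so LipC, or a little EstA shed from the outer membrane, could put a floor under both readings. If unchanged enzymes supplied 10% of the parent's signal, a true third would read as 0.40. They would need to supply a quarter to lift it to a half. LipC is normally weakly expressed and EstA mostly leaves with the cells, so I'd expect only a small upward shift.

Colour can also arise without enzyme. Warm Tris at pH 9 cleaves the ester slowly, and LB is yellow, but a blank incubated and spun alongside the samples covers both. It misses bacterial pigments, although pyoverdine production is low in LB and you dilute the supernatant about 43-fold. The substrate solvent is only 1% and common to all tubes, while the spin removes scattering material and leaves the soluble nitrophenolate behind.

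The spin doesn't stop the reaction, however, and substrate is limited to 100 μM, equivalent to an absorbance of roughly 1.7 in a 1 cm cuvette at complete hydrolysis. Depletion would hold back the parent first. Even assuming first-order kinetics, though, 20% conversion by the parent moves the ratio only to about 0.36, and reaching 0.5 takes roughly 75% conversion. That would be obvious as a parent reading near 1.3, and diluting the supernatant would fix it.

Expect the deletion strain's normalised activity to be about a third of the parent's, roughly 0.33 to 0.4 with PAO1 set to 1. Because the cultures are harvested at the same density, dividing by OD leaves that ratio intact. Run it as planned, keeping the time from addition to reading constant.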